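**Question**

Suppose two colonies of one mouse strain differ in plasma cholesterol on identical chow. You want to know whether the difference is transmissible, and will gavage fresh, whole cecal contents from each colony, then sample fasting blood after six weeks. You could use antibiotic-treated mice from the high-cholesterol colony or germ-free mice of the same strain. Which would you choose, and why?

**Model answer**

A germ-free gut is a simplified setting, and such settings can hide a cause that needs something else present. A lone cultured bacterium can fail there despite restoring a trait in its antibiotic-treated home colony, possibly because its partners are missing.

For that to happen, however, the inoculum must leave the partners behind. Whole cecal contents deliver the community together. Treated mice would offer no advantage on this score, and regrowth of their own bacteria could blur the comparison.

I would choose the germ-free mice. I would randomize them to contents from either colony, use several donors and separate cages, and keep the diet constant. If recipients' cholesterol follows that of their donor colony, the difference is transmissible.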